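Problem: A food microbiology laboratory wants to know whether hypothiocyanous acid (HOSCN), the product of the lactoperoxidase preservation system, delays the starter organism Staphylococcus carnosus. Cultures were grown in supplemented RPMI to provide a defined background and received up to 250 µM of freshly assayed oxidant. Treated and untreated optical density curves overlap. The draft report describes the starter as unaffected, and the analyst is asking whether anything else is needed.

Possible cause: The result may be specific to RPMI. A medium low in thiols seems the most sensitive place to test an oxidant, but composition is a poor guide. The related S. aureus COL grows almost undisturbed at 250 µM in supplemented RPMI, whereas 135–250 µM in LB stops it for about one to two hours. The mechanism is unknown, and a pattern from one strain may not carry over to S. carnosus.

Test: Grow three independent starter cultures in each of LB and RPMI to an OD540 of 0.5. Split them, giving one half 250 µM from the same fresh HOSCN preparation and the other an equal volume of buffer. Read OD regularly for at least four hours, because a final reading can miss a temporary pause.

Action: If only LB shows inhibition, report the dependence on medium and titrate there at 0, 95, 135, 175 and 250 µM. Plate before and after treatment, since regrowth can conceal killing. If neither responds, reassay the stock before concluding tolerance. Any claim about performance in food needs a test in that food.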